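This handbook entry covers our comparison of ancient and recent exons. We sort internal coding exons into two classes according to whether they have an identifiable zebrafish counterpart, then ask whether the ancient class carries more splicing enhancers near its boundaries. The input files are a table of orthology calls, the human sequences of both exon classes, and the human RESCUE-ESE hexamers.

Most people would simply scan with the supplied hexamers, and here that is right.

1. Keep the list. Trouble arises when predicted motifs oppose their species' boundary trends, as the C-rich zebrafish hexamers do. Here zebrafish only supplies the class labels. Every scanned exon is human, and the human list is already known to follow human boundary trends.
2. Divide matches by hexamer windows in each flank and core, so that regions of different length are comparable.
3. Compare flank enrichment over the core between classes, because this separates boundary preference from overall abundance.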